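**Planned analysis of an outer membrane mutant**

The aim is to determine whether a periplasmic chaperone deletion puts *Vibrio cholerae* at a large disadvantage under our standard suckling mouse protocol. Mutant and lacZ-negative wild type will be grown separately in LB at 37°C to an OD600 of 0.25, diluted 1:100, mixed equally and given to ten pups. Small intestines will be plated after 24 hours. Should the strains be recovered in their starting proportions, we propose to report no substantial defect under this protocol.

**Basis for interpretation.** Equal recovery can mislead when an envelope mutant is dosed only from overnight cultures. In suckling mice, stationary-phase *V. cholerae* mutant cells can colonize almost normally even though growing cells of the same strain are far outcompeted. Our cultures are harvested at an OD600 of 0.25, during exponential growth. Any fragility of growing cells is therefore exposed to the host, and there is no stationary-phase resistance to shelter a metabolic weakness. The index can be read at face value.

**Calculation.** Colonies from the inoculum and from each intestine will be assigned to a strain by lacZ phenotype. For every pup, the recovered ratio of mutant to wild type will be divided by the inoculum ratio. We will plot all ten indices on a logarithmic axis and give their geometric mean with its 95% confidence interval.

**Decision.** The study will proceed with the single planned group. Indices clustered near 1 will be reported as showing no substantial colonization defect under this protocol.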